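Can a treatment change a measurement while sparing the thing measured? Cells arrested by chemotherapy are commonly identified with an enzyme stain. A day of the drug bafilomycin can almost erase that stain a week later, probably by disabling the enzyme, although the cells otherwise still look senescent.

In fly wings, excess growth signalling lowers two products used to track the gene regulator Yorkie, without detectably reducing its activity. Possibly a cell-death response depresses both, which would explain their misleading agreement.

Each signal passes through machinery that the treatment can disturb.

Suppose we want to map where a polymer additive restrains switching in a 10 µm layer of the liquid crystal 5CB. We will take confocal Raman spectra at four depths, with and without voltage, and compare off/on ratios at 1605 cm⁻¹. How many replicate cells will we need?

First ask what the voltage does to the measuring machinery, because replication faithfully reproduces a bias. The counterpart of the enzyme or the fly products is the microscope's focus. Switching alters the refractive index, and hence the light collected from each depth. A depth that loses less light will look more restrained, and the whole profile may be mostly optical.

So base the replicate count on corrected data. In a few pilot cells, divide each 1605 cm⁻¹ intensity by the same spectrum's 625 cm⁻¹ band, which ignores polarisation. Form off/on ratios from those quotients, and size the experiment from the cell-to-cell scatter of their depth differences, which includes the reference band's noise.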